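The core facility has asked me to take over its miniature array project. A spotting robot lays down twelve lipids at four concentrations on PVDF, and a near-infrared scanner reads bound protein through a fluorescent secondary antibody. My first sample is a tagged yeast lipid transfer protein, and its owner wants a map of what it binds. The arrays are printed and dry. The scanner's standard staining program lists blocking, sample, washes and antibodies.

Each bright dot arises because the protein reaches a lipid on the membrane, stays through the washes, and is found by antibodies. The scanner can only report what bound in that first encounter. A robot and a fluorescent label do not change this, so the standard program worries me. A separate blocking step can leave real partners dim or invisible. The proposed explanation, still unproven, is that large blocking proteins settle over head groups that project less than about 1.5 nm.

I will merge the first two steps. I will prepare 3% BSA in PBS with 0.1% Tween 20 that day, add the yeast protein to 2 µg/mL, and only then immerse the dry array. After 1.5 hours of rocking come four 10-minute washes and the antibodies. BSA is in such excess that it should still keep the background down.

Evidence for this is sparse, so I will scan a pre-blocked twin alongside it, with identical sample time and settings. Any new hit will need a liposome assay before I trust it.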